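Small dots of activated TIE2 receptor appear where blood-vessel cells touch when a weak ligand is added. Blot those cells whole and the ligand can seem inert, probably because most of the receptor was never switched on. Measuring activation within the junctions reveals it.

The general point is that a response confined to one place fades when it is measured together with everything that didn't respond.

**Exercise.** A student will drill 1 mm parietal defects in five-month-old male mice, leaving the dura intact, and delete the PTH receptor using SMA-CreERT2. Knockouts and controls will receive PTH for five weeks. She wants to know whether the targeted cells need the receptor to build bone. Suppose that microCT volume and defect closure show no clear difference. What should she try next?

**Solution.** Her scan, like the blot, collects signal from responsive and unresponsive regions alike, which weakens any contrast. The outer surface and leading edge, where the driver works, correspond to the junctions. Dural bone and old skull correspond to the idle receptor. She risks dismissing cells that really do need the gene.

In these defects, the dural surface supplies about 60% of new bone and is scarcely targeted by SMA-CreERT2. Halving the other 40% lowers new bone by 20%. If old bone makes up 70% of the measured volume, microCT falls by just 6%.

She should confirm the recombination pattern in injured reporters on the same tamoxifen schedule. Next she should decalcify the skulls with both surfaces preserved, section through the defect centres, and trace outer, edge and dural new bone separately. Her primary readout should be area per mouse, compared between genotypes within each labelled compartment.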